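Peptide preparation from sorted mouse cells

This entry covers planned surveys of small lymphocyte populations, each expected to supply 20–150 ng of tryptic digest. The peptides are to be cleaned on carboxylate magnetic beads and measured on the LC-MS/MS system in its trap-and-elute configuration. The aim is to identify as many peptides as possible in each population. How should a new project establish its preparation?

Pilot the addition of mixed-length polyethylene glycol (PEG) before bead clean-up (SP2). With nanogram Arabidopsis digests in ammonium bicarbonate, analysed through a trap, plain SP2 loses identifications, while SP2 with 0.01–0.1% PEG outperforms even unprocessed digest. For mouse material, treat the loss as a risk and the gain as something to confirm. Excluding PEG automatically as a contaminant could cost coverage.

1. Pool expendable digest and divide it at the project's expected input, in the project's buffer. The benefit depends on input, so an abundant sample is a poor stand-in.
2. Prepare 2% total PEG in water, using equal parts of the 200, 400, 600, 3000, 4000 and 8000 sizes. Use all six, as this is the mixture known to work.
3. Set up replicate 15 µL samples containing 0, 0.01 and 0.1% PEG before adding any beads. This is the central comparison. Stay away from 1%, which can cancel the identification gain.
4. Keep further portions unprocessed. They show how much plain clean-up loses and whether PEG more than repays it.
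5. Do not substitute SDS. With very small plant digests on a short gradient, 0.1% leaves a slight loss, and 1% broadens peaks and costs about three quarters of identifications.
6. Add 6 µL of beads at 50 µg/µL and 399 µL acetonitrile to capture the peptides. Separate on a magnet, then wash twice with 500 µL acetonitrile to clear unbound material.
7. Recover the peptides with two 54 µL elutions in 2% acetonitrile. Match the final volumes and include 0.001% PEG 20,000 in every vial, so that the controls are comparable.
8. Run all groups with the trap fitted, because some PEG remains after washing. Record identifications, signal and peak widths.
9. Write the lowest dose that gives the full improvement without peak broadening into the project protocol. If neither dose beats plain SP2, omit the addition.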